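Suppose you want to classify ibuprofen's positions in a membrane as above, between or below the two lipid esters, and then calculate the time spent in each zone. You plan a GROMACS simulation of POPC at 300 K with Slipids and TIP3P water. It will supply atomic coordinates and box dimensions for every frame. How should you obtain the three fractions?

Start with what each frame supplies. Let z, z1 and z2 be the distances of the drug and the mean sn-1 and sn-2 ester planes from the bilayer centre. Each fraction is the share of frames in which z falls in that zone. The middle zone has width w = |z2 − z1|, so the lipid parameters set your boundaries.

In solute-free POPC at 300 K, original Slipids gives z1 < z2, an ordering supported by structural reasoning rather than direct comparison with measured depths. The 2020 update gives z1 ≈ z2. If that carries over here, w nearly vanishes. Whether the drug itself also moves is unsettled.

Now consider validation. Area per lipid is LxLy/N, for box sides Lx and Ly and N lipids per leaflet. It contains neither boundary and is the same for both versions. Order parameters, S = ⟨3cos²θ − 1⟩/2, with θ between a C–H bond and the bilayer normal, do distinguish them. NMR favours the update for headgroup and glycerol order, but the original for sn-1.

Therefore, calculate the fractions using the original POPC parameters, with both cutoffs at 1.4 nm, Verlet lists, particle-mesh Ewald and dispersion corrections.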